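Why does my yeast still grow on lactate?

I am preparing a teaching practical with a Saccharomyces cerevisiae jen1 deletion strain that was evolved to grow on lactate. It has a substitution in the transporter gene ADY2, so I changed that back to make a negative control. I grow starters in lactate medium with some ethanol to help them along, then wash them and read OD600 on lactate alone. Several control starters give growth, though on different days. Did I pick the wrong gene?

Concluding that ADY2 is irrelevant could mean discarding the very mutation that explains the trait. Your control may be just one new substitution away from importing lactate again. Ethanol lets all the cells grow, but the lactate in the starter offers extra food to any such mutant. It can multiply before your measurement begins, and washing will carry it along with everything else.

The most useful change is to make the starters without lactate. Try ethanol alone alongside another lactate-free medium. This precaution comes from limited evidence in E. coli, so check which medium supports both strains, preserves the evolved parent's growth on lactate and gives the least escape.

Leave lactate out of plates and stocks as well, and begin about eight starters from separate verified colonies. Wash three times in carbon-free medium, inoculate at OD600 0.01, and plot each culture for at least five days. Include the parent and ethanol-supplemented viability wells.

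If a control grows, sequence all of ADY2, because a different substitution may do the same job. If the gene is unchanged, retest isolates and sequence their genomes. Uniform growth without new mutations would suggest that you did pick the wrong gene.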